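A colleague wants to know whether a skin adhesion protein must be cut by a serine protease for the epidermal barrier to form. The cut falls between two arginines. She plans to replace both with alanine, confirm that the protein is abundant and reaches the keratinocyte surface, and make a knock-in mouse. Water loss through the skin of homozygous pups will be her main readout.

Change only the P1 arginine, the one just before the cut, trying glutamine or leucine. Replacing both guards against the protease shifting over, but in mouse EpCAM the double-alanine allele causes a severely leaky gut and death at two to three weeks, much like a knockout. That protein has normal abundance and membrane localization, so it would pass her checks. The single substitutions R80Q and R80L block most excess cleavage and cause milder, later disease.

Whether a double substitution would harm her skin protein is unknown, so her allele needs its own benchmark. She should co-express the single mutant with the protease and blot it beside wild type. If it is still readily cut, she can add a conservative change at the neighbor. She should then compare her first homozygotes with wild-type littermates, substrate knockouts and protease knockouts for survival, histology and water loss, and measure cleavage in the skin itself. Resembling the protease knockout would be encouraging without proving a shared mechanism. If the allele resembles the substrate knockout, she should drop it.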